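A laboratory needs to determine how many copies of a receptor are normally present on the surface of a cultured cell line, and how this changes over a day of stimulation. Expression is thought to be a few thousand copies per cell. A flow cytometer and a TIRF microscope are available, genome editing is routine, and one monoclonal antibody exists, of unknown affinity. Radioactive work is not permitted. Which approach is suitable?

The most suitable approach is to knock an extracellular HaloTag or SNAP-tag into the endogenous gene, label with a cell-impermeant dye, and measure by calibrated flow cytometry. This gives at most one dye per surface receptor and avoids relying on the uncharacterised antibody for absolute counts.

1. Tag the extracellular terminus, after the signal peptide if using the N terminus. Select two or three clones with every allele tagged, and compare their signalling and antibody staining with the parental line.
2. Use an impermeant far-red dye, since autofluorescence matters at a few thousand copies. Start around 100 to 500 nM for Halo or 1 to 5 µM for SNAP, and increase concentration and time until the signal plateaus. Label on ice to stop trafficking, allowing 30 to 60 minutes initially.
3. Stimulate separate wells for 0, 0.25, 1, 2, 4, 8 and 24 hours, staggered to finish together, with unstimulated controls. Detach without trypsin and label at the end, because prelabelling would count internalised receptors and miss new arrivals.
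4. Collect at least 10,000 live single cells per sample in three independent experiments. Subtract the signal from identically labelled parental cells, and convert to molecules with MESF beads matching the dye. SNAP with Alexa Fluor 647 is convenient because both substrate and beads are available.
5. Check the baseline by single-molecule TIRF on labelled, fixed cells. Multiply spot density by total membrane area, using a known fraction of fluorescent label if spots overlap. Expect approximate agreement, since the basal membrane may be unrepresentative.
6. Convert to the number on unedited cells. Even at the native locus, a tag can lower some proteins' abundance, and flow and TIRF would share that bias. Measure the ratio of tagged to parental surface antibody staining, background subtracted, in about four matched replicates, and divide your count by it. The unknown affinity cancels, provided the tag does not affect antibody binding, so check that both titration curves reach half maximum at similar concentrations.

Incomplete labelling makes the count a lower bound, although fold changes remain reliable if efficiency is constant.

If tagging alters function or greatly changes expression, use the directly conjugated antibody on unedited cells with antibody-binding-capacity beads. Titrate to saturation and check that the stimulating ligand does not block binding. Bivalent binding leaves up to twofold uncertainty, which a labelled Fab removes if it binds tightly enough to survive washing.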